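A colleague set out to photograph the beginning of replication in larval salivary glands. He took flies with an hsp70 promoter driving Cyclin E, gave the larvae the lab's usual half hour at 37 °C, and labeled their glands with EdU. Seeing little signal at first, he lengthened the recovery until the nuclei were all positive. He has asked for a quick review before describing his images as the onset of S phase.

These images probably show a mixture of stages. Following 37 °C, nuclei straggle into S phase, likely because they regain transcription at unequal speeds. By the time the last is labeled, the first is well advanced.

He should repeat the half-hour treatment at 35 °C, where entry takes only about 20 minutes from first nucleus to last. He should use larvae close to pupation, whose natural replication is mostly over, and remove glands 70–90 minutes after warming ends. Since the advantage is only qualitatively established, he should check that nearly all nuclei show early patterns.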